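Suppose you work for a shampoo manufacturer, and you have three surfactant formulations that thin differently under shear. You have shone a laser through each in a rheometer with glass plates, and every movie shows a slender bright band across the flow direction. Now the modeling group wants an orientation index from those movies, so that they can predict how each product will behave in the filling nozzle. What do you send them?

Before sending anything, take the shampoo out. Glass and optics can make that band by themselves, even between crossed polarizers, and your index would count it as alignment. Keep the optical settings and photograph the empty cell at several rotations of the lower plate. Why several? Each rotation puts different glass in the beam, so one dark picture proves little. If the band shows up, clean and measure again. Mask whatever artifact remains, identically for all three formulations, and only then calculate your index from intensity around the ring.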